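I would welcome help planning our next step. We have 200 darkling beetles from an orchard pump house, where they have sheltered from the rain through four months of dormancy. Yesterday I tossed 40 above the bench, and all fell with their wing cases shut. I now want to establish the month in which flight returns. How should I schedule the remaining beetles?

Flight may never have gone. Tossing can leave dormant beetles wholly unresponsive even though they can fly, so start by giving them wetness to flee.

This week, put 20 randomly chosen animals on a wet earthen tile half immersed in a tray, with water all around so they cannot walk away. Time departures to choose a generous, fixed cutoff. Retest monthly until past arousal, reporting flights per number tested and water entries separately.

Any takeoff shows ability. How many fliers this misses is unknown, so if none leave, try another escape stimulus before concluding anything.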